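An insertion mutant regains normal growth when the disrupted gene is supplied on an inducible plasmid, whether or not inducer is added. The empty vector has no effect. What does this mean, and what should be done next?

The promoter is most likely leaking enough to restore growth without inducer. This is common with multicopy plasmids. Since the empty vector does nothing, rescue depends on the insert, and loss of this gene probably explains the defect.

If complementation was the goal, confirm it with three independent transformants alongside wild type and report both conditions. If the insertion could silence downstream genes in an operon, also check their expression and PCR the locus in those clones. The insert can recombine there and restore them, potentially in every clone, which the empty vector cannot control for.

If you need an off state:

- Tighten repression, using 0.2% glucose for arabinose or lac promoters in E. coli, or extra LacI for lac-type promoters.
- Check whether the insert includes its native promoter, and trim it if so.
- If rescue persists, use a single-copy construct or a weaker ribosome binding site.

Should even that fail, cure the plasmid and check that the defect returns, to exclude chromosomal repair.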